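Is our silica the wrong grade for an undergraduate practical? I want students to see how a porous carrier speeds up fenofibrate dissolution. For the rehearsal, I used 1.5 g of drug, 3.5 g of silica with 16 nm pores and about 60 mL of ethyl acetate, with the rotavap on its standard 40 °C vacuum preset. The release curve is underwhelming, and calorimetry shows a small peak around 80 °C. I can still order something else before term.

A peak there usually comes from fenofibrate crystals outside the pores, and those dissolve slowly. They probably form because solvent evaporating at 40 °C becomes saturated before the silica has taken up the drug. Your pore size and 30% loading are reasonable, so change the evaporation before ordering anything.

Use the same mixture, switch off the preset and open the vent. Spin at roughly 50 rpm and heat until the ethyl acetate boils at its normal 77 °C. When you can see no more liquid, bring the pressure under 10 mbar for half an hour, then test for residual solvent. Tell the students that pressure determines boiling temperature, so warming the bath with the preset running will not achieve this.

Expect noticeably quicker release, and a larger gain than swapping solvents is likely to give. The evidence across silica grades is thin, so rehearse once more. Follow both powders for two hours under non-sink conditions, and add diffraction to catch crystals that calorimetry overlooks. Use less drug only if the hot preparation also disappoints.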